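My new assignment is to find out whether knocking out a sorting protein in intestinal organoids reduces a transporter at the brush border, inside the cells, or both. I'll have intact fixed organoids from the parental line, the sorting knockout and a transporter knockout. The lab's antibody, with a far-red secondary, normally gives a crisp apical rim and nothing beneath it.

I can't measure loss from an interior that's already blank. Conjugated secondaries miss cell-body Cdh23 in zebrafish hair cells, though my transporter may differ. I'll stain parental organoids both routinely and with biotinylated secondary, avidin-biotin-peroxidase complex and fluorescent tyramide, using one primary throughout. Each method gets transporter-knockout and no-primary controls, and signal there means fixing specificity first.

Two blank interiors would tell me nothing about loss. If the pools match, I'll keep our stain. If amplification alone reveals a specific internal pool, I'll compare the lines with amplification.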